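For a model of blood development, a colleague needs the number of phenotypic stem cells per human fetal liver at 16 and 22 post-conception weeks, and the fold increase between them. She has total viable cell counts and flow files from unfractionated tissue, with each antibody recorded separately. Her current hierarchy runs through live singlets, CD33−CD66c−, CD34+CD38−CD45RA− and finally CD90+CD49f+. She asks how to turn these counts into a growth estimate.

First recount the stem cell gate with the CD33−CD66c− step removed. Both antigens are common on liver CD34+ cells at these ages, so that step may remove far more than the committed progenitors it was meant for.

To see the consequence, let T be viable cells per liver and s the fraction with the stem phenotype. The desired total is H = Ts. If a fraction L of those cells expresses either antigen, her hierarchy returns only H(1 − L). Hence:

Apparent fold increase = (H₂₂ / H₁₆) × (1 − L₂₂) / (1 − L₁₆).

Totals are accurate only when L is near zero, and the ratio only when losses match between ages. A loss of one half would halve a total. Existing evidence is too sparse to supply L or guarantee that it cancels.

Measure L per donor as the share of CD34+CD38−CD45RA−CD90+CD49f+ events outside the double-negative quadrant, drawn from fetal fluorescence-minus-one controls. Give the model Ts from the unfiltered counts, and divide the older group's mean by the younger group's. These totals describe a phenotype, whose engraftment capacity needs separate testing.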